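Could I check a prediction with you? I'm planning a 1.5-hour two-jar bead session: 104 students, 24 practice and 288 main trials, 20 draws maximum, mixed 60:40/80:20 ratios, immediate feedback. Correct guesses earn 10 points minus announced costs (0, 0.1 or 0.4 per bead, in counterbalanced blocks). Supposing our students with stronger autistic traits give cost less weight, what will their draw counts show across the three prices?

Let's write the felt price as the announced price times a weight, with a smaller weight for students with stronger traits. Each student draws while further evidence seems worth that price. At zero cost, the weight multiplies nothing, so it can't separate anyone. At either positive price, a smaller weight favours more draws.

We can get rough sizes by halving the weight for an otherwise sensible player. With 60:40 jars at 0.4 per bead, that moves the stopping rule from a lead of about two beads to about three, or from roughly four draws to eight. At 0.1, the player already takes around a dozen, and discounting adds perhaps two. With 80:20 jars, confidence comes quickly, so we expect roughly three to five draws at either price and smaller differences.

Could the 20-draw limit hide the effect? It will matter most for free beads, where we predict no difference anyway, and will compress the gap somewhat on cheap 60:40 trials. At 0.4 there is ample room.

We should also consider habits or fatigue carrying across blocks in a 90-minute session. Someone leaving the free block may oversample for a while. But prices are announced, feedback is immediate and there are about 96 trials per price, while counterbalancing spreads order effects across prices. To overturn the pattern, carryover would have to be persistent and strongly tied to traits, and we have no particular reason to expect that.

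So on your supposition, everyone should draw fewer beads as price rises, but students with stronger traits should cut back less. We expect similar counts at zero, a modest excess at 0.1 and probably the clearest excess at 0.4, especially with 60:40 jars. The thing to test is the trait-by-price interaction.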